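Smoothing a brain scan within anatomical boundaries is supposed to reduce noise without mixing tissues. It also averages fewer voxels than ordinary smoothing of the same width. If the accuracy score penalises smoothing, the method can win just by doing less, while anatomy takes the credit. In general, winning on a score proves little until other routes to winning are excluded.

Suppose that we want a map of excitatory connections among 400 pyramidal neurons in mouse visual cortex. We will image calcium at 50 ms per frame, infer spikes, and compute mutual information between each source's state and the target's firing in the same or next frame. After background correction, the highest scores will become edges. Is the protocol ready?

The protocol gives a high score one meaning when there are two ways to earn it, which lets the wrong cases win. Excitation, like anatomy, gets the credit, while anticorrelation, like lighter smoothing, may supply the points. Mutual information rewards a spike followed by unusual quiet, and in simulations such pairs are mostly unconnected, even when both cells are excitatory. Our map may therefore gain false edges, and correcting for background does not tell us their sign.

The smoothing comparison needs a matched control, whereas we can identify the suspect pairs individually. Add these steps before running.

1. For each pair, count the four combinations of source and target states over the scoring window, writing 1 for firing and 0 for silence.
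2. Take the correlation's sign from n11·n00 − n10·n01.
3. Report the negative fraction of the top scores, which shows whether our recordings have the problem.
4. Discard negative pairs, then correct for background and treat the leaders as candidates.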